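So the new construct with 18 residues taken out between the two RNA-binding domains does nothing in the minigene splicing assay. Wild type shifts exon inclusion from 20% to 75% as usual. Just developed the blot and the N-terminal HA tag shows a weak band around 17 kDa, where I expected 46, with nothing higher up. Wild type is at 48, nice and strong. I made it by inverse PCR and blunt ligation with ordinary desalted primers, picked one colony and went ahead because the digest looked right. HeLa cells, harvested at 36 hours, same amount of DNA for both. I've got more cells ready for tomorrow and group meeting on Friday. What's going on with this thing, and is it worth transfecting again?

Your clone most likely has a frameshift at the ligation junction, so don't transfect it again. Desalted primers include molecules missing 5' bases, and losing one would give a premature stop and a short, weak HA product without visibly changing the digest. Degradation is less likely with no full-length band.

Send it for whole-plasmid sequencing today, and pick four to six more colonies to miniprep and sequence. Split tomorrow's cells to await a verified clone or, if Friday is tight, transfect the new minipreps alongside wild type while sequencing runs.

If all are wrong, remake it with PAGE-purified or overlapping primers. If the original is correct, suspect proteolysis and shift the deletion boundaries. For group meeting, call the deletion untested unless a verified clone has been assayed.

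If a verified clone expresses well but is still inactive, try scrambled or unrelated 18-residue replacements, since the domains may just need the spacing.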